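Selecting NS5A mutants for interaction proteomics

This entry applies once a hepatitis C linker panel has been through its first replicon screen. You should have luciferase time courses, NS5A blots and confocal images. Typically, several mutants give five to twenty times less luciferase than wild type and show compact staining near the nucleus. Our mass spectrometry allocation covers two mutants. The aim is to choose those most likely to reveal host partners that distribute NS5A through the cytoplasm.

Submit mutants whose distribution differs from that of unrelated, equally impaired replicons. Low replication can itself change the image, so choosing against wild type alone could spend the allocation on general consequences of weak replication.

1. Stay in the replicon used for screening, because localization can depend on the expression system.

2. Choose preferably two controls for each level of impairment, using a separate region such as domain II. Linker neighbors are less decisive because they may share a mechanism.

3. Verify the match at imaging time, since the whole selection rests on it. Divide luciferase by its four-hour value to correct for input, then by the corresponding wild-type ratio. Confirm similarly reduced viral protein.

4. Image candidates, controls and wild type together at 72 to 96 hours. Include a polymerase-dead replicon for background and phosphomimetics for phosphorylation sites. Co-stain NS3, double-stranded RNA, PI4P or lipid droplets to learn what else moves.

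5. Sample positive cells randomly to avoid favoring striking ones. Record each punctum's shortest distance to the nuclear outline and, separately, the punctum count. Summarize per cell and compare independent experiments.

6. Advance candidates that shift while their controls resemble wild type. Hold back those whose controls shift too. Reduced counts are weaker grounds, because matched controls can also lose PI4P puncta.

7. Check crowding, since cells with impaired replicons can grow faster. Electroporate SNAP-tagged wild type and CLIP-tagged mutant separately, then seed one coverslip. First confirm that these domain III tags leave replication unchanged.

8. Treat NS3-5B plasmids as supporting evidence, although completely inactive mutants require them. Persistent clustering does not need replication, while normal staining means only no detectable difference in that system. Check either outcome in replicons, and compare conflicting systems side by side, each with wild type.

Results elsewhere are mixed, so reproduce the shortlist before submitting. Passing these steps does not prove that mislocalization causes the replication defect.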